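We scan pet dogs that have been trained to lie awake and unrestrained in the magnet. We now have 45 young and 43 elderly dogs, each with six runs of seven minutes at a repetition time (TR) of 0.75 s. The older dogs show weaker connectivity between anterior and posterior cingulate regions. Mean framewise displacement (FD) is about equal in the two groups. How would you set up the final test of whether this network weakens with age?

Most people would put mean FD in the regression and consider movement dealt with. That accounts only for the average amount. An old dog that shifts in slow waves and a young one that occasionally twitches can share a mean while disturbing their images differently, so I would model how each dog moves.

1. Describe the distribution of FD in each run by its mean, median, standard deviation, skewness and log maximum, plus the shape and log scale of a gamma fit.
2. Describe its spectrum with a maximal overlap wavelet transform, where level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. Keep the share of variance at 0.01–0.08 Hz (your levels 4–6). Also keep the log ratio of variance above 0.08 Hz (levels 1–3) to that at 0.005–0.01 Hz (level 7).
3. Describe its persistence with the three Hurst estimates returned by MATLAB's wfbmesti.
4. Average these twelve features over all six runs, because spectral and Hurst values from one run are noisy. Standardize across dogs, extract principal components, and enter the first five scores beside age group.
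5. Check that the adjustment worked, which is the decisive step. Remove the components from connectivity by regression, and predict the residuals from the twelve features with partial least squares. Shuffle the dogs to obtain a null distribution. Keep adding components while prediction beats chance.
6. Test for age differences in each component and each feature, and see whether two halves of your sample give matching loadings.
7. Present the age effect twice, once with mean FD and once with the components.

The starting figure of five comes from young adult humans, so let steps 5 and 6 tell you what holds in dogs. Nobody can say in advance how far your effect will change. If it shrinks, some real ageing signal may have gone with the motion. If it holds, breathing and global signal differences still deserve a look.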